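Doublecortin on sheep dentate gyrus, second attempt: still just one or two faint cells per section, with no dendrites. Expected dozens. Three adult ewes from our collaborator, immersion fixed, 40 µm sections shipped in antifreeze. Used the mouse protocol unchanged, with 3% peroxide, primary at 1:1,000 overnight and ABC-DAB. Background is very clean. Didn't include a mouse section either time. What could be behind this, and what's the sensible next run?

I'd suspect fixation masking the antigen first, since a protocol for perfused mouse brain is often too gentle for immersion-fixed tissue. In order, the candidates are:

1. The epitope is masked. Add citrate retrieval at pH 6 for 30 minutes at 80 °C, after thoroughly washing out the antifreeze.
2. The antibody is too dilute, has deteriorated or suits sheep poorly. Check for published use in sheep, and incubate for 48 to 72 hours at 4 °C with 0.3% Triton.
3. There really are few cells. Adult sheep have far fewer than young mice, although that alone wouldn't explain the missing dendrites.
4. Doublecortin degraded before the fixative reached it. Retrieval won't rescue that, so ask about delay to fixation and whether the brains were fixed whole, along with fixation time and ages.

Next, run neighbouring sections from one ewe at 1:250 and 1:1,000, each with and without retrieval, all with the longer incubation. Include young mouse hippocampus and a retrieved no-primary control.

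If the mouse fails, check the antibody and detection reagents. If only the sheep fails, try a second antibody and request promptly fixed lamb tissue. Piriform cortex layer II, if you have it, is a useful internal control: well-stained dendrites there suggest that a low dentate count is real.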